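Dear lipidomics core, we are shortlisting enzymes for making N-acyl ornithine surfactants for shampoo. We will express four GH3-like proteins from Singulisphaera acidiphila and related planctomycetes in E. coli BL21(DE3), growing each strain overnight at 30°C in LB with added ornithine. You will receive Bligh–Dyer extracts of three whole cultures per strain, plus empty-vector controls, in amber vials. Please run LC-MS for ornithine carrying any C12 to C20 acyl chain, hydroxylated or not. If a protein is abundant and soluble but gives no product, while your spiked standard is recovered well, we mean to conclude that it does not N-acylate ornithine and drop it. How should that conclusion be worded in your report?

A negative result excludes an activity only if the enzyme had the means to react and the product would have been seen. Abundant, soluble protein removes the commonest expression failures, although it does not prove correct folding. Good spike recovery supports detection, though a standard added to finished extracts does not test the extraction itself. Using whole cultures avoids discarding secreted product, and long-chain acyl ornithines should enter the organic phase appreciably.

The amine substrate is reasonably covered, because ornithine is supplied and E. coli can import it. Growth at 30°C is not an obvious obstacle, and light damage is of little concern. The search also spans the chain lengths relevant to a surfactant.

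The acyl substrate is less secure. GH3-family enzymes typically activate a free carboxylic acid with ATP before joining it to an amino acid. E. coli keeps its fatty acids mainly in phospholipids or on acyl carrier protein and coenzyme A, with only a small free pool, and none is being added. It also makes a narrow range of chains, which may omit those a planctomycete enzyme prefers. These candidates might use the host's donors, but that is unknown.

All four strains, their replicates and the empty-vector controls share this limitation. A capable enzyme lacking its acyl substrate would give the same blank trace as an inactive one, with perfect solubility and spike recovery. The distinction matters because a manufacturing process could supply the fatty acid.

The report should read: “No C12–C20 N-acyl ornithine was detected above the detection limit in ornithine-supplemented E. coli cultures. Activity is not excluded, because a suitable acyl substrate may have been unavailable.” This is a real but unproven risk. Drop a candidate only after it also fails in vitro with ornithine, ATP, magnesium and the fatty acids intended for the surfactant.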